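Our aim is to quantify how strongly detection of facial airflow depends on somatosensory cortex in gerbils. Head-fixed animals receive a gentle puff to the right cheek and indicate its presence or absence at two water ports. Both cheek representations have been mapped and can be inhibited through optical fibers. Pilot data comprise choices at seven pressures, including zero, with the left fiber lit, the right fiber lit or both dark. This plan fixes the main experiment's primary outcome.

Detection reports can shift under one-sided inhibition even when no stimulus is delivered. Contralateral inhibition can favor "absent" and ipsilateral inhibition "present", so the right hemisphere is not a neutral reference, and a left-right contrast could exaggerate cortical dependence.

We will therefore interleave left, right, bilateral and dark trials at every pressure. Each illuminated site will receive the same power throughout, with comparable suppression confirmed electrophysiologically.

For each animal and condition, we will fit P(present) = 1/(1 + exp(−(b0 + b1 × pressure))), where b0 is bias and b1 is sensitivity. Threshold, −b0/b1, blends them and will be secondary. All contrasts will be against dark trials.

The primary outcome is the bilateral reduction in b1, which unilateral fits can miss. Pilot variability will determine the animals needed for an effect much smaller than the apparent contralateral deficit.

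Support for this approach is limited and inconsistent across laboratories. We will interpret the outcome as sensory only after confirming that opposite unilateral changes in b0 and false alarms cancel bilaterally. Otherwise, we will report the contribution as unresolved.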